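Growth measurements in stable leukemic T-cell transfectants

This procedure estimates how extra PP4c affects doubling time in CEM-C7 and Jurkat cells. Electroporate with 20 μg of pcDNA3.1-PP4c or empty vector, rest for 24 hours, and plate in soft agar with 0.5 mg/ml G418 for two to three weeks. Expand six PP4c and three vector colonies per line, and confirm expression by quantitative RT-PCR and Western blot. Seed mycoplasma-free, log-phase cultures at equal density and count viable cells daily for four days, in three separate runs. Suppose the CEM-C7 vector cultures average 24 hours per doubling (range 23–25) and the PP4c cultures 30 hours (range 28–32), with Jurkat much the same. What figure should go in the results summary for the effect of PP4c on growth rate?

The direct reading is that doubling time rises from 24 to 30 hours. Growth rate is inversely proportional to doubling time, so PP4c cultures grow at 24/30, or 80%, of the control rate.

Each culture descends from one colony, however, and clones can differ through integration site or pre-existing variation. That could explain the result if only one or two clones had been compared, or if the scatter within groups rivalled the gap between them. Here, six PP4c clones span 28–32 hours and three vector clones span 23–25 hours, with no overlap. Both groups went through the same cloning and G418 selection, and the pattern recurs in independently derived Jurkat clones. Chance picking of slow clones is very unlikely to produce all of that.

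The effect can therefore be attributed to PP4c. Enter it in the summary as: "PP4c over-expression reduced net growth rate by about 20%, lengthening doubling time by 25%, from 24 to 30 hours, in CEM-C7 cells (six PP4c and three vector clones), with a similar effect in Jurkat."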